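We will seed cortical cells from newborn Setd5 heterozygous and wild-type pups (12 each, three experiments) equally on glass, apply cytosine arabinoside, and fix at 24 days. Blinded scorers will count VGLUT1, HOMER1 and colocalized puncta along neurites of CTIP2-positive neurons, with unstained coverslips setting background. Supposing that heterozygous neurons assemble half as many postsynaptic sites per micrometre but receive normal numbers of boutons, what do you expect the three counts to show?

VGLUT1 marks excitatory presynaptic boutons, HOMER1 marks excitatory postsynaptic sites, and colocalization requires both. A purely postsynaptic deficit should therefore lower two of the three counts.

Different proportions of neurons and glia could in principle affect synapse density. Here, however, the cultures are seeded equally, cytosine arabinoside limits glial expansion in both, and puncta are counted along neurites of one identified neuronal class, so the cell mixture does not enter the denominator. A shortage of neurons or glial support large enough to halve postsynaptic sites would also be expected to reduce boutons, which are normal in this scenario. Composition is unlikely to alter the pattern, and twelve pups per genotype with blinded scoring should readily resolve a twofold effect.

Per micrometre of neurite, I expect VGLUT1 puncta to be unchanged, HOMER1 puncta to fall to about half of wild type, and colocalized puncta to fall to roughly half as well, leaving more boutons without a HOMER1-positive partner.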